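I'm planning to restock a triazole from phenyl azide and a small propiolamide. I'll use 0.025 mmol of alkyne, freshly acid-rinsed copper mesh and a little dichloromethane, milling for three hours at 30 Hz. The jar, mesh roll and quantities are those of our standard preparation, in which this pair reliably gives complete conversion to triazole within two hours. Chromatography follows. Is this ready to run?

A fixed stopping time is worth a moment's thought, because a limit that suits quick reactions can cut off a slower one and make it seem unproductive. Bulky aryl azides on mesh can suffer this way. A short, additive-free run may leave most of the attainable product unmade, where sodium ascorbate and six to eight hours would give a good yield.

For that to affect you, the reaction would have to need longer than you allow. Yours finishes with an hour to spare, and you know this for the same partners, copper, jar and scale. You aren't borrowing the schedule from an easier reaction or merely assuming that small substrates are fast.

Run it as written, with your normal azide precautions, and purify after three hours. It needs no ascorbate or extra milling.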